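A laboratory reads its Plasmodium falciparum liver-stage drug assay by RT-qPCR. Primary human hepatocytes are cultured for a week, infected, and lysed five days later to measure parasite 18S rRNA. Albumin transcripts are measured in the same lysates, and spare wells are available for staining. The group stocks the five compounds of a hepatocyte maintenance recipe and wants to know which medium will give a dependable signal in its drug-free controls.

Signal is roughly schizont number multiplied by RNA per schizont, which generally rises with size. Albumin measures neither factor. Multiplying the benefits of individual additives would predict their joint effect only if they acted independently, which interconnected pathways cannot guarantee. Indeed, IWP2, SB431542 and DAPT each help alone, yet the differentiation-preserving cocktail that adds forskolin and LDN193189 supports both factors poorly.

Therefore, test additives individually in Williams' E with B27, holding donor and sporozoite batch constant. Accept a mixture only when signal(mixture) repeatedly exceeds both signal(base) and signal(best ingredient). Stain the spare wells to distinguish number from size.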